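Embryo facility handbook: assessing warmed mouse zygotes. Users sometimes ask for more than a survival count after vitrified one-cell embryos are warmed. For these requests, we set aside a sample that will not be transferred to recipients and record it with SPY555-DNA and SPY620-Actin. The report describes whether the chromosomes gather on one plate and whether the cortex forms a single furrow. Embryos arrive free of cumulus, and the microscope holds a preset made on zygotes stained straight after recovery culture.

1. Reserve some siblings for controls. You will need stained intact embryos to check brightness, and unstained embryos with and without the zona pellucida to check health.

2. Take the zona off the assessment sample before it meets the dyes. Put a few embryos in acid Tyrode's, watch without interruption, and collect them as soon as the coat has gone. This step matters most for signal. Although small dyes might be expected to pass freely through a porous coat, mouse zygotes reportedly stain much better after removal. Using extra dye or laser power instead could cause the very division faults we are assessing.

3. Rinse straight away through several KSOM drops to stop the acid acting. Pipette slowly, because the embryos now stick and break easily.

4. Label in 500 µL KSOM with 1:1,000 SPY555-DNA and 1:2,000 SPY620-Actin for 1.5 hours at 37°C in humidified 5% CO₂. Leave off the oil, which reportedly makes results less consistent. These amounts are working values and may not be optimal.

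5. Wash into medium with 1:1,500 of each dye and use it to fill the chamber, so that dye remains available during recording. Add mineral oil last to limit evaporation.

6. Set exposure on warmed, zona-free embryos, with spare range for bright mitotic chromosomes. The stored preset was made on intact embryos, so it may saturate these and illuminate them more than necessary. If both preparations share a setting, base it on the brighter one and check that the other is readable. Otherwise, keep two presets.

7. Measure the improvement at identical, unsaturated settings. In each channel, subtract background and divide the zona-free value by the intact value. The advice comes from one laboratory's unquantified observation, so confirm it on warmed material. Never report a brightness difference between preparations as a difference in embryo quality.

8. Review mitotic timing and cleavage before blaming vitrification. If unstained zona-free embryos fare worse than unstained intact ones, suspect the acid or handling. If only the stained, imaged embryos suffer, suspect dye or light.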